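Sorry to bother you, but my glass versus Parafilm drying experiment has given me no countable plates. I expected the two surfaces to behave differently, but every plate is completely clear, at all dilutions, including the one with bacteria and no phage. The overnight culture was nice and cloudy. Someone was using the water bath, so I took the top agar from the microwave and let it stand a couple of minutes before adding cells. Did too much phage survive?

No, surviving phage wouldn't explain the clear no-phage plate. Most likely the top agar was too hot and killed the bacteria, so no lawn grew. It can stay well above 60°C for several minutes after microwaving, and it's an easy thing to be caught by.

1. Keep your eluates in the fridge. You can probably replate them without repeating the drying, ideally within a day or so and from fresh dilutions.

2. Melt the top agar fully, dispense 3 to 4 mL portions and hold them at 45 to 50°C for at least 15 minutes. A heat block works if the bath is busy. Add the cells just before pouring.

3. Alongside your samples, pour a bacteria-only plate and one with a countable dilution of your stock. Also spread some culture on a plate without top agar. Set up the phage-free plates before opening any phage.

If the lawn returns, heat was the likely cause. If the spread plate grows but the bacteria-only overlay stays clear, make fresh top agar and buffer in case they contain phage or an inhibitor. If neither grows, check for antibiotic in the plates and start a culture from a fresh colony.

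With a fast host such as E. coli, you should see a haze within four hours or so, which gives you an early check.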